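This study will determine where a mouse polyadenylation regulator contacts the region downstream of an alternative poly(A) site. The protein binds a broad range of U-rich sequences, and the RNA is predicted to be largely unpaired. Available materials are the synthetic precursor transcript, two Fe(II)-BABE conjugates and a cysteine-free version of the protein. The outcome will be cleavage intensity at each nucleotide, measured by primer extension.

The primary analysis will compare buffer alone against 9% splicing-competent nuclear extract supplemented with 1 mM ATP and 20 mM creatine phosphate. Both arms will use 0.1 µM RNA and approximately tenfold excess conjugate. Buffer alone permits scattered cutting from weak sites, which extract proteins probably suppress enough to offset their quenching of radicals. Normalized intensities will be divided by those of matched, mock-conjugated cysteine-free controls. Because the supporting evidence comes from just one splicing regulator, we will assume no particular gain and will assign contacts from the arm with higher reproducible ratios.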